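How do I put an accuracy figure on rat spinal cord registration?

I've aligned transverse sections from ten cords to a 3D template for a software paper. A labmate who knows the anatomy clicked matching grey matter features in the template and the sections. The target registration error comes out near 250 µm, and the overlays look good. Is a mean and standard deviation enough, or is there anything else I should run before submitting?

Run your labmate and your software on a synthetic cord first. Your 250 µm mixes their errors, and the human part can be the larger by severalfold. Neighbouring cord sections look alike, so he could pick the wrong level every time, and extra rounds of clicking would never reveal it. You need data where the right answer is known.

**Build the stack.** Have him define roughly 20 landmarks spread through the template. Reslice it with your section spacing and usual tilt, leaving out partial slices at the ends. Give each slice a random rotation and shift (try limits of 2.5° and 10 pixels, then match your data), a nonrigid warp from your actual registrations, and altered contrast. Save the transforms, which define the true mapping G back to the template. For each landmark a, find its true position s on the nearest slice. If G(s) misses a by more than half the spacing, fix the simulation.

**Test both.** Obtain the estimated mapping T with your normal settings, letting the software search for angle and planes. Have him place his marks h on the unregistered stack and on several real cords. He must choose the sections himself and see neither transforms nor results.

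**Separate the errors.** Take these distances in 3D and scale by voxel size:

- His error is |G(h) − a|.
- Your software's error is |T(s) − G(s)|.
- Their combined error is |T(h) − a|, which is all that real cords can give you.

Publish the three distributions alongside the per-cord values, clearly labelled as combined. If his error is also around 250 µm, your test has probably hit his limit. If it is far lower, revisit the overlays for bad alignment or ambiguous features. Don't subtract it from the real figure, as both are noisy and come from different conditions.

Finally, present the synthetic software error as optimistic, because that cord has the template's anatomy, no tears and only warps your model can express. There is no established human-to-software ratio to borrow, so measure yours.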